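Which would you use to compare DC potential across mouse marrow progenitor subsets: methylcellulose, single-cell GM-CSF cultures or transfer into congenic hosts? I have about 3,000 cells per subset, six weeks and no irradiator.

I'd use single-cell cultures, because they show what fraction of each subset makes DCs and fit your cell numbers and deadline. However, I'd add a Flt3L arm, since GM-CSF alone yields macrophages and monocyte-derived DCs and is a poor test of cDC1 and pDC potential.

Index sort about 180 cells per subset per condition into round-bottom 96-well plates containing congenic marrow filler, around 50,000 cells per well. Use 20 ng/mL GM-CSF or 100 to 200 ng/mL Flt3L, reading at about day 7 and days 8 to 9 respectively. Keep duplicate GM-CSF plates until days 16 to 21, replacing half the medium every three to four days. MDP-derived DCs peak by about day 7, but GMPs and FLT3-negative CMPs take over two weeks and could look falsely negative. Stain for both CD45 alleles, CD11c, MHC II, CD64, XCR1, SIRPα and Siglec-H. Report cloning efficiency as well as the fraction of clones containing DCs.

Include wells of 100 to 200 cells, which provide a positive control and a fallback if clones are too small. Sample replicates on days 7, 14, 17 and 21, since the exact peak is uncertain. Pilot in the first week, then start two or three independent sorts by the end of week three.

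- Methylcellulose is better for measuring granulocyte and macrophage potential, but colony appearance won't reliably identify DCs.
- Transfer is better for establishing fate in vivo and can work without irradiation, but 3,000 cells would supply about one host and give very few recoverable progeny. Save it for confirming your best subset once you can sort tens of thousands.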